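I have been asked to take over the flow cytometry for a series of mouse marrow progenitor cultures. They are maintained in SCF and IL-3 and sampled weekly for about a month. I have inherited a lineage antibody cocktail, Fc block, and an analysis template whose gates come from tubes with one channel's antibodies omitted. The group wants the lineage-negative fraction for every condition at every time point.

I should first consider what these cultures become. Mast cells may be absent at one week, but can make up roughly a fifth at two and dominate by three or four. They bind antibodies nonspecifically, apparently through their granules, so I cannot rely on Fc block. The template's fluorescence-minus-one (FMO) controls show autofluorescence and spillover but miss binding by the omitted antibodies. I would call a broad, dim mast cell population lineage-positive, with an error of roughly the mast cell fraction times the share crossing the gate. Late in culture, that could be tens of percentage points.

Here is my plan.

1. I will give FcεRIα its own channel, since mast cells can resemble c-Kit+Sca-1+ progenitors, and include CD11b and Gr-1 for myeloid cells.
2. For every condition and age, I will prepare a full stain, a lineage FMO, and a complete panel with each lineage antibody replaced by a control matched for isotype, fluorochrome, and concentration.
3. I will titrate heparin to the lowest dose that brings isotype staining near the FMO without dimming fresh marrow positives. All three tubes will get it with Fc block before staining, and an extra isotype tube will go without heparin.
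4. I will set the boundary above the dim population in the identically treated isotype tube, around its 99.5th percentile. This matters most, and I will do it even without heparin.
5. I will estimate the artifact as the isotype percentage above the FMO boundary minus the FMO's own percentage. Those events should be mainly FcεRIα-positive and decline with heparin. If not, I will examine dead cells, antibody excess, and compensation.
6. I will confirm that fresh marrow positives clear the boundary and check other dim channels with their own isotypes.
7. I will report lineage-negative FcεRIα-positive and FcεRIα-negative cells separately, expecting the latter to be less affected.

Wherever the two controls agree, the FMO will suffice. The evidence is qualitative and from one culture system, and neither the titration nor the percentile is validated, so my own checks matter.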